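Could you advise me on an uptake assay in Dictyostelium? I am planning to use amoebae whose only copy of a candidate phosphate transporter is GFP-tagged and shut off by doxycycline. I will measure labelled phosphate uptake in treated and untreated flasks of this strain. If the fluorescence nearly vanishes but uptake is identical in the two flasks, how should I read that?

Identical rates arise when both flasks are normal, and also when both share a defect. The latter occurs in a malaria parasite line with a tagged, regulated channel protein, so treat it as a possibility in your amoebae. Assay the unmodified parent alongside, with and without doxycycline, and compare absolute uptake per cell over at least three independent trials. If your untreated strain matches the parent, keep it as your reference. If both flasks are equally low, report impaired uptake that repression did not detectably worsen, without calling the transporter dispensable or blaming it for the shortfall.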